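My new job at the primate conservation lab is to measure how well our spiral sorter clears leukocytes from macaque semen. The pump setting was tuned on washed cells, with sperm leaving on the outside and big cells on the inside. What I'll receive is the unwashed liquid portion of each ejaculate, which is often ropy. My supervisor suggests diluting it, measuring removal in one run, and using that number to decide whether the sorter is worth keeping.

One run could condemn a useful sorter. Ropy human semen can push leukocyte-sized beads into the sperm outlet even after heavy dilution, with sperm focusing unaffected. One or two trips through the channel seem to clear some gel-like component, after which separation begins in earnest. That mechanism is unproven, and I don't know that macaques match, so I'll watch for it directly.

First I'll measure the drip thread, treating anything beyond 2 cm as suspect. Then I'll dilute about 50-fold, add fluorescent 10-µm beads, and cycle the outer collection through four passes without touching the pump setting. Inner collections go to waste. Since each cycle halves the volume, I need to begin with over sixteen times the dead volume.

For every cycle I'll record sperm yield, bead position, and beads retained divided by beads loaded. The product of those ratios is my carryover, and I expect the later ratios to be far smaller. If the beads never regain the inner wall, I'll try washing or diluting more. Real leukocyte counts will settle the verdict.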